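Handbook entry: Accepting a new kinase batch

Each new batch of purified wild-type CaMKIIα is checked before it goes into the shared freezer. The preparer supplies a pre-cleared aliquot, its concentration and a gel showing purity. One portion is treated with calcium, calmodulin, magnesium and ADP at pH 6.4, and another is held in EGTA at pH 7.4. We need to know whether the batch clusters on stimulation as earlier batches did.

The isoform here is α, so the ordinary microfuge spin is sufficient. Only a switch to β, whose apparently smaller or looser clusters largely stay suspended, would call for 100,000 × g in this check.

1. Spin equal volumes at 16,000 × g for 30 min at 4 °C, because this collects α clusters while leaving free holoenzymes dissolved.
2. Calculate pellet/(pellet + supernatant) for both portions, so that background is measured too.
3. Accept the batch if the control stays mostly soluble and the induced increase resembles earlier batches, since this shows normal stimulus-dependent clustering.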